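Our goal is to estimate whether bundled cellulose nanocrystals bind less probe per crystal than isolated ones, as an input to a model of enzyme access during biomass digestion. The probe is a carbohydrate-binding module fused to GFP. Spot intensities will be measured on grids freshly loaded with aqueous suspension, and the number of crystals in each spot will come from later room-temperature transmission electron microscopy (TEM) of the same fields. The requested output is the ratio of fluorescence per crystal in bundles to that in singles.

The intensities come from a wet grid, whereas the counts come from a dry one. Crystals can migrate and aggregate during that transition. If one bright crystal collects three neighbors, its signal is divided by four, creating false evidence that bundles exclude the probe. Fiducials cannot repair this error, and measuring dried GFP would forfeit much of the signal. The ratio therefore depends on fixing positions before the first exposure, which we will do with 1% gelatin.

**Embedding.** We will incubate 0.002 mg/mL crystals with 0.05 mg/mL probe for 30 minutes at room temperature, then add an equal mass of 2% gelatin. After 15 minutes at 45 °C and cooling to room temperature, 5 µL will settle on a Formvar/carbon finder grid for 2 minutes before blotting. The gelatin should maintain separation and brightness while leaving outlines visible in TEM.

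**Imaging.** We will immediately record landmarks at 10× and spots at 40×/0.95, using a GFP filter and constant, unsaturated exposures away from the bars. Grids will then dry and enter the TEM with no further liquid contact.

**Pairing.** A spot will qualify only if it is optically isolated and its neighbors have the same layout in both images. We will report exclusions, including bundles whose crystals cannot be counted.

**Calculation.** For each spot, q = (I − B)/n, where I is integrated intensity, B is local background over an equal area, and n is the TEM count. We will divide mean q for bundles by mean q for singles within each independent preparation and report the variation among preparations.

**Controls and limits.** Plain gelatin will serve as the blank. Any dimensions for the model will come from a gelatin-free, negatively stained grid. Detection efficiency and fluorescence loss in gelatin are not established, so we will also tally TEM objects with no signal. Missing dim singles would bias the ratio downward, and we will treat it as provisional until that is checked.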